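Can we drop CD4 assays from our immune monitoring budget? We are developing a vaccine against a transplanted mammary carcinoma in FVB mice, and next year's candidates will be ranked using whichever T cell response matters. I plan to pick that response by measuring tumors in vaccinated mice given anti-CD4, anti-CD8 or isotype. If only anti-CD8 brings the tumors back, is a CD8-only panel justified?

Tumor size after depletion reflects everything the antibody did, including any restraint it put on the tumor. Such restraint could offset the loss of protective cells and make them look unimportant. Anti-CD4 appears to slow bone marrow-homing MOPC315 myeloma in vaccinated BALB/c mice. Whether that carries over to your tumor and strain isn't established, but epithelial origin alone doesn't clear it.

Implant the carcinoma into unvaccinated FVB mice and run anti-CD4 against isotype concurrently, with the dosing you intend for the vaccinated animals. Your existing isotype arm is no substitute, as it mimics none of the consequences of binding CD4.

Should tumors grow more slowly on anti-CD4, try testing the subset without the antibody. Split T cells from vaccinated donors, sort CD4 cells out of one share, and give the shares to different naive mice before implantation. Check on a small scale first that the transfer is workable.

Clear regrowth under anti-CD8 would justify your CD8 assays. Keep the CD4 assays funded until you have ruled out an offsetting antibody effect.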